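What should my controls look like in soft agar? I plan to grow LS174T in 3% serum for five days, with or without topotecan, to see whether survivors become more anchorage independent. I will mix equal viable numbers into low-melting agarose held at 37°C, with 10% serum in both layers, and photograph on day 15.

Scalding the cells is the usual worry, but agarose at 37°C will not do that.

Look instead at the change of conditions between preparation and testing, because living things do not reset on transfer. Cereal leaves given the same freezing test predict winter survival better after weeks of natural frost than when freshly hardened, possibly because their membranes have changed. Your cells' equivalent of the weather is their five days of reduced serum. Expect nearly empty controls, which could exaggerate any gain from topotecan.

The evidence is qualitative and the mechanism unknown, but LS174T forms few or no colonies after that time in 3%, despite 10% in the agar. Keep your serum-matched control and add untreated cells grown in 10% from seeding, ideally with a topotecan arm too. Those untreated cells should grow. If survivors exceed only the 3% control, report increased growth under that condition alone.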